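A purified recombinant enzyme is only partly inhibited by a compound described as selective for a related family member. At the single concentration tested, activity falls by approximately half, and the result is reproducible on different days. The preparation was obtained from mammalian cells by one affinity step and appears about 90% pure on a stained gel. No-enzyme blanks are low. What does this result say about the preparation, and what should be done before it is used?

By itself, the result says little about the preparation. The likeliest explanation is that the compound also inhibits the intended enzyme, since selectivity is relative and often disappears at high concentrations. The main alternative is that the related enzyme has copurified from the host cells. A gel cannot exclude this, because a minor but highly active contaminant can supply half the activity, and no-enzyme blanks would not reveal it.

Run a full inhibitor titration, about ten threefold steps, alongside the related enzyme if available, with substrate near Km. A single curve heading towards complete inhibition, at much weaker potency than for the relative, indicates cross-reactivity, and the preparation can be used. A drop at the relative's potency followed by a plateau or second phase suggests two activities, although partial inhibition or limited solubility can also produce a plateau.

If there is a plateau, assay a mock purification from cells lacking the construct or, better, a catalytically inactive mutant purified identically. Activity in either points to a host enzyme, which mass spectrometry can identify. Add an ion exchange or size exclusion step and check that inhibitor sensitivity is lost while the target activity remains. If the contaminant persists, change expression host, or include enough inhibitor to silence it while sparing the target.

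Hold off on quantitative work until the titration is done.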